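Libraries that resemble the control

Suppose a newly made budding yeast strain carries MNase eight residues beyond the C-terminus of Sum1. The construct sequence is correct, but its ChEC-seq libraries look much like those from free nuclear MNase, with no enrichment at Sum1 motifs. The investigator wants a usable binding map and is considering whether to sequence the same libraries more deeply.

Test cutting before buying more reads, which cannot rescue an inactive fusion. Bench experience shows that an eight-residue linker can leave a factor without detectable cleavage, though that may not be the fault here. Make a sequence-verified 33-residue version, and compare DNA from both fusions and free MNase on a gel, before and 2.5 minutes after calcium. If neither fusion smears more than the control, check expression, permeabilisation and longer digestion, then try the other terminus. Otherwise, prepare fresh libraries from a fusion that does, with the long linker as the default.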